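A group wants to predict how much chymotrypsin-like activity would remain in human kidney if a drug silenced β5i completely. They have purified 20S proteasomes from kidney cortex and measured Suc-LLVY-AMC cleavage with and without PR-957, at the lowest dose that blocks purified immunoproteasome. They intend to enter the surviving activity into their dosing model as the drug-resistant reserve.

Assume activities add and β5 is spared. Observed inhibition is then I = a + bq, where a is the activity share of fully blocked β5i subtypes, b is that of β1–β2–β5i intermediates, and q is their fractional inhibition. The true β5i share is a + b, so the reserve is overstated by b(1 − q). These intermediates need more PR-957 than immunoproteasome, leaving q below one. Evidence for this is limited, so titrate purified β1–β2–β5i yourself. Choose a dose that blocks it while sparing standard proteasome, remeasure, and model the reserve as 1 − I.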